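A treatment that clears away an obstacle can also remove something an experiment needs, and the loss then passes for a natural deficiency.

For example, newly made proteins are often precipitated and unfolded in urea to ease their entry into isolated mitochondria. For those with strong targeting sequences, this can reduce entry, probably because helper proteins are stripped off. A well-targeted protein then looks mediocre.

**Exercise**

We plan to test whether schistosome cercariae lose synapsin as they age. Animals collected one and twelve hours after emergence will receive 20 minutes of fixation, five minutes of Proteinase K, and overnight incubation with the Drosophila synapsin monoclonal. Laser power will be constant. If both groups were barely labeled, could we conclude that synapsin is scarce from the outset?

**Solution**

Both groups pass through a degradative step before measurement, so both may lose susceptible material. The protease, like urea, is meant to improve entry, and the antibody's binding site, like the helpers, may be an unintended casualty. Synapsin would be underestimated, and any age difference could be hidden.

The analogy cannot identify which stains suffer, but synapsin staining in cercariae is known to be impaired by Proteinase K, probably through epitope digestion. Brief exposure also often eliminates neural tubulin labeling while sparing flame cells, so faint nerves need not indicate poor penetration. Fix both groups for 2 hours in 4% formaldehyde and permeabilize for 20 minutes in 1% SDS in PBS, omitting protease. Confirm clear neuropil and cords in the young animals before comparing ages.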